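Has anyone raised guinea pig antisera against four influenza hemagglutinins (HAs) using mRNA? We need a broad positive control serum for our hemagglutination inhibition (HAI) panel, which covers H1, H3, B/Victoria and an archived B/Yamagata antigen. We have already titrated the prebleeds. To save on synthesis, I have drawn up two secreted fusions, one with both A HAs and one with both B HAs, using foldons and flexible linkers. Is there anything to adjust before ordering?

Best answer: Change the pairings so that each B HA comes immediately after a signal peptide. For example, encode B/Victoria followed by H3 on one mRNA, and B/Yamagata followed by H1 on the other. You still pay for only two constructs.

Grouping by type looks tidy, but it forces one B HA to sit behind the other, where it may elicit little HAI activity. Surrounding it with foldons or stretching the linker is no dependable remedy. A HAs tolerate the second position, so give it to them. Use whole ectodomains, retain the foldon with glycine-rich linkers on either side, and attach any future antigen at the C-terminus.

This advice comes from sparse mouse evidence on B/Victoria, so check it in your guinea pigs. Verify that both proteins are secreted intact, then run a pilot against separately encoded HAs. Titrate individual sera against all four antigens before pooling. For each antigen, report 2^d and its confidence interval, where d is the fusion group's mean log2 titer minus the control group's. Any HA that loses potency can go on its own mRNA.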